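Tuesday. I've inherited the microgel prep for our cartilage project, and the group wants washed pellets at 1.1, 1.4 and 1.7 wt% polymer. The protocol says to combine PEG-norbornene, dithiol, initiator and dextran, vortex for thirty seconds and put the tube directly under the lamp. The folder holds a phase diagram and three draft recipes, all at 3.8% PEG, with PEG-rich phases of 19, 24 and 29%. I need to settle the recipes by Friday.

What will the droplets contain when the light comes on? Those three phase compositions assume equilibrium, and we allow no time for it. Vortexing probably leaves the phases partly blended, so the pellets should follow total PEG. That means the drafts could give me practically the same pellet three times.

I'll make 2.2, 3.8 and 5.3% PEG instead, going wide because doubling PEG won't double the pellet content. The diagram is still useful for keeping each recipe comfortably two-phase and mostly dextran-rich. I'll also cure tubes one by one, since a long queue could push polymer content up.

After washing, swelling and identical packing, I'll take the thermogravimetric loss at about 350–425 °C over wet mass. A line against total PEG, with intercept a and slope b, gives each recipe as (target − a)/b. Any target beyond my measured range needs further calibration.

This rule has little evidence behind it, so I'll also run the two extreme drafts. If their pellets track the endpoints, we may be closer to equilibrium than I think.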